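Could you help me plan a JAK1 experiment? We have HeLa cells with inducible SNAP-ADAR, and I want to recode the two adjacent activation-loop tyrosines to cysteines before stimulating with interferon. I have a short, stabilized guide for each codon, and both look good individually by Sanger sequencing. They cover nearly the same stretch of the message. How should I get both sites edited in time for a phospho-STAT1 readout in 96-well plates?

The G peaks in your traces arise when a guide brings the enzyme to an adenosine and leaves an inosine behind. The guide then seems to depart, freeing that stretch for its neighbor. Deliver your two guides together, because staggering or building a dual-site guide would add work to avoid competition that may never occur.

1. Induce SNAP-ADAR 24 hours ahead and keep it induced.
2. Prepare one mix containing each guide at its validated dose. A reasonable start is 2 pmol each in 150 µL, reverse-transfected into 50,000 cells per well.
3. Deliver both again at 48 hours and stimulate at about 72 hours, adjusting for JAK1 turnover.
4. Include each guide with a distant, enzyme-recruiting partner at the same total dose.
5. Add DNA complementary to the guides before reverse transcription, and score each site's peak heights as G/(A+G).

Direct support for this approach is limited, so do not skip step 4. Only a drop confined to the overlapping pair justifies staggering or redesign. A drop with every partner calls for dose titration, since all guides share one enzyme pool.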